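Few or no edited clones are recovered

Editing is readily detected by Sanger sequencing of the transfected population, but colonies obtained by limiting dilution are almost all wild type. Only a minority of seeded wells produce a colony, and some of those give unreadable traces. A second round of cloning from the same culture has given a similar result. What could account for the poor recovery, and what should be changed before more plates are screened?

The likeliest explanation is that edited cells are being lost, either in culture before plating or during single-cell outgrowth. The edit may reduce fitness, or heavily transfected cells may simply recover poorly and be outgrown. In HEK293 cells given PEI, for example, even a harmless edit can decline after about day 3, so an early reading may overstate what you plated. Two rounds from one culture cannot distinguish these, so sequence the current pool alongside the original sample, ideally by amplicon sequencing, since Sanger noise can exaggerate editing.

If editing has fallen, transfect afresh, with a gentler reagent if you used PEI, since toxicity probably contributes. Sort for a co-delivered fluorescent marker at about 48 hours, and clone within the next few days. If it has held, suspect the cloning step. Use 30 to 50% filtered conditioned medium and up to 20% serum if the line tolerates it, and keep plates for three to four weeks. Pick small, late colonies too, as these may be the edited ones. Empty wells alone are expected: at 0.5 cells per well, only about 40% receive a cell.

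Revisit the unreadable traces before discarding those clones. A trace that turns mixed at the target suggests an indel allele, possibly alongside your edit, and deconvolution or amplicon sequencing will resolve it. One that is poor throughout calls for cleaner DNA and a fresh PCR.

Test one plate before scaling up. If a neutral control edit clones normally while yours does not, aim for heterozygotes, supply an inducible rescue construct, or work with early pools.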